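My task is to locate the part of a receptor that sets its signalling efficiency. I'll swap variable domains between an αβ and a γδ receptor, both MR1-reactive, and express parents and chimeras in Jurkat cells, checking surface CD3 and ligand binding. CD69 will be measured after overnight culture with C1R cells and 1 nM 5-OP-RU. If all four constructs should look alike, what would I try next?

It would be tempting to design finer swaps, but I'd be inferring that a change does nothing from a sample taken long after the trigger. A change that merely slows a response leaves little trace once the response has had time to complete. Gene induction has the same trap: blocking protein synthesis delays certain transcripts, which later recover, probably helped by stress signals and missing repressors, so that a late sample shows no inhibition.

A less efficient domain would be my equivalent of that block. With every construct nearing maximal CD69 by morning, I could rule out the very region I'm looking for.

So I'd keep the constructs and shorten the coculture to about 4 hours. Overnight, a receptor needing around ten times more ligand early on can catch up completely at 1 nM. I'd titrate from 0.0001 to 1 nM and first see whether the parents separate, then which parent each chimera follows. Each line would get 4 hours of anti-CD3 too, so that I could exclude generally sluggish ones. If the parents still matched, I'd sample earlier or measure CD3ζ phosphorylation.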